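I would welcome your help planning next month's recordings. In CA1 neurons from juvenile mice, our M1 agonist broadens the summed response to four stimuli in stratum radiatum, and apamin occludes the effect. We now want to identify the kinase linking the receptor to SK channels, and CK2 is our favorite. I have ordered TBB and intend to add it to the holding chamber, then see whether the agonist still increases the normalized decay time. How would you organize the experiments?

Build the month around voltage-clamp measurements of apamin-sensitive current. Your proposed experiment could point to CK2 even if the kinase plays no part. TBB alone can lengthen EPSP decay by a third or more, and it slows decay even with SK channels blocked. An EPSP stretched in the holding chamber may barely respond to an agonist that is still inhibiting SK normally. Neither normalized decay nor input resistance will warn you.

Prepare four sets of slices, each incubated for an hour or longer: vehicle, 10 μM TBB, 10 μM TMCB and 100–200 nM Go6976. TMCB provides a second test of CK2, while Go6976 tests PKC, a strong alternative for M1 receptors.

Obtain perforated patches using 80 μg/ml gramicidin in a potassium-based solution. Block sodium channels with 1 μM TTX and KCNQ channels with 10 μM XE-991. Hold at −50 mV, depolarize to +10 mV for 100 ms, and measure the outward tail on repolarization. Collect tails at baseline, in agonist and finally in 100 nM apamin.

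The share of SK current that survives in each cell is F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Expect roughly half to survive in vehicle. Estimate each inhibitor's difference from vehicle with a confidence interval. Blocking a necessary kinase should bring F close to 1, although a handful of cells will not exclude a partial contribution. Recordings at the soma may also overlook regulation confined to spines.

Published experience is mixed, and your mice may behave differently, so reserve a few days to validate the EPSP assay. Compare baseline decay in milliseconds across groups, apply TBB to fresh cells for 20–30 minutes, and repeat that application after apamin. Check whether TMCB and TBB affect the agonist response alike. Keep decay as supporting evidence only for an inhibitor that leaves the baseline alone.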